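Material surrounding a target can keep a reagent out and produce a false negative.

In chromosome contact mapping, the enzyme MboI digests DNA poorly in thick fixed sections, possibly because it diffuses badly through them. A smaller nuclease digests the same sections well, and so gives no warning.

Likewise, one acid treatment breaks cultured bacteria's curli fibres into subunits for blotting, yet can fail in gut tissue, where debris may protect them. Both methods can pass a control that perhaps had an easier task.

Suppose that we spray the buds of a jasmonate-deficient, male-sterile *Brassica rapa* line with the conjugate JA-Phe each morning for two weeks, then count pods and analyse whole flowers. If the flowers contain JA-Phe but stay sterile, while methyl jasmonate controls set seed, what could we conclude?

The anthers are embedded targets too, and might never receive the dose. The bud corresponds to the section or debris, and volatile methyl jasmonate to the undemanding control. Extracts include outer organs, so we could wrongly report JA-Phe as delivered but inactive.

Record the result as inconclusive. In Arabidopsis, even the active hormone JA-Ile essentially fails by spray, probably through poor access. In *Brassica* this is a suspicion, to be checked as follows.

1. Spray at least six plants with JA-Ile on the same schedule, starting at 500 µM.
2. If they stay sterile, try application inside buds.
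3. Retest JA-Phe only where identically applied JA-Ile reproducibly rescues, including vehicle and separately housed methyl jasmonate controls.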